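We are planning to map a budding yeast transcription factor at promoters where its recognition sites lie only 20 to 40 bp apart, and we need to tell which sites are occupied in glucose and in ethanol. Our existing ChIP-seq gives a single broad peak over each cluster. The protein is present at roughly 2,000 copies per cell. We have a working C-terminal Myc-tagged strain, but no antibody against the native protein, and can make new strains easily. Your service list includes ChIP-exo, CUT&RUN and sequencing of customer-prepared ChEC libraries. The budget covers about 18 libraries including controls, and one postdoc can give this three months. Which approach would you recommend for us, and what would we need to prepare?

I would recommend ChIP-exo with your Myc strain. It can usually resolve sites 20 to 40 bp apart, and your ChIP-seq shows that the protein immunoprecipitates despite its modest abundance. CUT&RUN and ChEC cut around bound proteins, which can blur neighbouring sites.

Prepare tagged and untagged cultures in both media, typically 50 ml at OD600 0.8. Crosslink with 1% formaldehyde for 15 minutes, quench with glycine and freeze the washed pellets. Check a known target by ChIP-qPCR, and supply your proven Myc antibody.

Spend four libraries on a first-month pilot, covering both strains and media. Then use twelve for triplicates, keeping two spare.

If the pilot gives too few unique reads, switch to ChEC with an MNase fusion and free-MNase control. Confirm ambiguous sites by mutating individual motifs, since one bound protein can produce several crosslink peaks.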